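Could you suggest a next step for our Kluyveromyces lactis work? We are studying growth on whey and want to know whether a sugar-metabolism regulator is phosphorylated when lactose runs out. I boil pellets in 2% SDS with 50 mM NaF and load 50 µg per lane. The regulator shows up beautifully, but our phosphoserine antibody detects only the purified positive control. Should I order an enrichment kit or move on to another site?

Check your lysis before doing either. Even with fluoride, cells boiled in SDS can yield normal total protein and no phospho band. Your purified control cannot expose that, and enrichment may not rescue it.

Snap-freeze duplicate pellets from one lactose-depleted culture. Boil one, and bead-beat the other in cold Triton buffer with fluoride, EDTA, and protease inhibitors. Load that extract without heating beside the boiled one, and probe with both antibodies. If only bead lysis gives a phosphatase-sensitive band, adopt it. Support for this is limited, and most phosphoserines tolerate boiling, so let your blot decide.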